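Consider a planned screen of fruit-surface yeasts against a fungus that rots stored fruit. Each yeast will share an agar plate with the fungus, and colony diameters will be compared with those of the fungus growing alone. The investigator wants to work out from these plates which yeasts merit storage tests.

Start with a colony that reaches diameter C alone and T beside a yeast, measured before controls meet the rim. Inhibition is 100 × (C − T)/C. Any neighbor can reduce T, so a non-antagonistic isolate must supply the baseline.

Now, T records ground covered, and mycelium that has died still covers ground. Survival therefore needs its own measurement. In the ash dieback fungus, moderate inhibition fails to predict regrowth, a gap worth anticipating and checking in a fruit rot.

Place equal plugs from every colony on fresh medium. Regrowth is 100 × R/U, where R is growth from cocultured plugs and U is growth from untreated ones. Read it at two weeks, or sooner if controls would fill the plate.

A plug may also carry enough yeast or inhibitor to hold R at zero, so confirm zeros by viability staining of identifiable pathogen hyphae. Strains can respond differently, so use at least two, in triplicate.

Rank on inhibition above baseline if confirmed killing parallels it or regrowth is uniformly normal. Otherwise, clear identity and safety, and test both killers and reversible inhibitors on fruit.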